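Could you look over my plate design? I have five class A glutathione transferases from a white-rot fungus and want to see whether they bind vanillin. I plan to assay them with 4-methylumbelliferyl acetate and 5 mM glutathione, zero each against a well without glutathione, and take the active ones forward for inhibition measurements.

Your zero wells contain both enzyme and ester, so they may be reacting. These enzymes can cleave it slowly without glutathione, which speeds up some isoforms and leaves others undetectable.

Follow 2 µM enzyme with 200 µM ester for an hour, both with and without 5 mM glutathione. Give each condition a separate enzyme-free blank, since glutathione itself releases product. Accept any isoform whose initial slope clearly exceeds its blank in either condition. Then measure vanillin binding through inhibition of the glutathione-free reaction, checking product standards for quenching.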